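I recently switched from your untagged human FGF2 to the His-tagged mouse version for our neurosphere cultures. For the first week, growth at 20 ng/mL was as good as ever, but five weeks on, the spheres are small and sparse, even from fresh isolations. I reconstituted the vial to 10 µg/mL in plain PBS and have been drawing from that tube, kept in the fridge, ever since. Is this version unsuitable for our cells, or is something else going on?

The likeliest problem is that the FGF2 has lost activity in storage. Your good first week suggests this version suits your cells, and mouse and human FGF2 are generally interchangeable here. At 10 µg/mL without carrier, it sticks to the tube, and five weeks is well beyond the week or so usually advised in the fridge.

Start a new vial. Spin it down, reconstitute according to the datasheet, typically to 100 µg/mL, and include 0.1% sterile BSA. Freeze small aliquots in low-binding tubes at -80 °C, use each within a week of thawing, and don't refreeze. Add it to the medium just before use at 20 ng/mL and replenish every two days, since it also decays quickly at 37 °C. Heparin at about 2 µg/mL helps stabilize it, if you don't already include it.

To confirm, split one cell preparation between old stock and fresh stock, adding the human version as a control if you have some properly stored. Compare sphere number and size after five to seven days. If fresh stock restores growth, discard the old tube. If everything grows poorly, replace your EGF and B27 or N2, which may have aged over the same period. If only the human protein works, use that for now and send us the mouse lot number so we can investigate.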